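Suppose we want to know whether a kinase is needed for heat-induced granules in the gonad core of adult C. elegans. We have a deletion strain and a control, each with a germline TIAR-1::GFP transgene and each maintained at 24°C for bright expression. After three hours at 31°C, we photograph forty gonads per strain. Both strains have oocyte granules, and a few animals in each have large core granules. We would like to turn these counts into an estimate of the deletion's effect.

Whether a heated worm forms large core granules depends on the temperature at which it grew up. Roughly nine in ten normal animals do so after rearing at 20°C, but fewer than one in ten after rearing at 24°C.

Let p be the responding fraction of controls, and let the deletion multiply it by r. With n animals per strain, the expected difference in counts is n × p × (1 − r). If the deletion halves the response, forty animals per strain give a gap of about eighteen after cool rearing and under two after warm rearing. The latter is lost in sampling noise.

We therefore need p to be high. Oocyte granules and hsp-16.2 reporter induction cannot assure us of that, because both persist in warm-grown worms. The procedure follows.

1. Rear every group, fed, at a verified 20°C from hatching. This matters most, and a short cooling period cannot be assumed to substitute.
2. Since the warmth served to limit silencing, use endogenously tagged TIAR-1 or CGH-1 staining if the transgene fades.
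3. To match ages, pick mid-L4s about two days after plating L1s and hold them at 20°C for 18–20 hours.
4. Immerse sealed, seeded plates at 31°C for three hours, leaving controls at 20°C.
5. Image at once, because recovery erases the granules over about four hours.
6. Set size cutoffs from heated and unheated pilot animals grown at 20°C. Classify cores as large, small or none, excluding perinuclear P granules and scoring oocytes separately.
7. Confirm that most heated controls, and no more than about one in twenty unheated animals, have large granules. Then estimate r as the mutant fraction divided by the control fraction.

The starting premise comes from one laboratory and one heat regimen, and its mechanism is unknown. Heating control siblings reared at each temperature will test it locally.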